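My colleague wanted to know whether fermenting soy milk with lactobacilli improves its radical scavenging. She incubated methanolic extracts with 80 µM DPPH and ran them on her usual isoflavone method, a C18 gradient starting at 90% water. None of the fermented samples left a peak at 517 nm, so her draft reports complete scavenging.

**Review:** The separation alone could explain this. Gradients rich in water reduce DPPH and can leave no radical peak even from 1 mM. She should inject extract-free DPPH at rising concentrations, from 0.5 to 3 mM, keeping her gradient and volume. For each, she should divide the radical's 517 nm area by the reduced form's 330 nm area. The incubations need repeating above the concentration where that ratio plateaus without detector saturation. A sensible first choice is 2.5 mM, though it is not established across columns, so her own series must decide.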